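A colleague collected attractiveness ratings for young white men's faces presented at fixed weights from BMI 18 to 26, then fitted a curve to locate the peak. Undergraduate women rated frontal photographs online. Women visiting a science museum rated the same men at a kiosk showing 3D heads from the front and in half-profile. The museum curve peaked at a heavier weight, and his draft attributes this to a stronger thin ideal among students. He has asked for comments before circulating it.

The draft cannot support that explanation, because audience and stimulus format changed together. In adjustment tasks, two-view 3D faces tend to be preferred roughly one and a half BMI units heavier than frontal photographs, so that an apparent wish to slim a face from 22 disappears. Differences between comparable rater groups are usually a small fraction of that. Finding the peak from ratings does nothing to remove the confound, and the kiosk display could account for the whole gap.

I would have women from one audience rate both displays in randomized blocks. Fit a peak for each woman in each format, subtract the photographic peak from the 3D peak, and average the differences. Test the peaks against 22 separately for each format. To learn whether students differ from visitors, compare them on a common display.

Please measure the offset instead of subtracting my rough figure, which rests on few faces and may differ with ratings. Also avoid calling the kiosk result the true preference, since neither format is known to predict real-life choices better.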